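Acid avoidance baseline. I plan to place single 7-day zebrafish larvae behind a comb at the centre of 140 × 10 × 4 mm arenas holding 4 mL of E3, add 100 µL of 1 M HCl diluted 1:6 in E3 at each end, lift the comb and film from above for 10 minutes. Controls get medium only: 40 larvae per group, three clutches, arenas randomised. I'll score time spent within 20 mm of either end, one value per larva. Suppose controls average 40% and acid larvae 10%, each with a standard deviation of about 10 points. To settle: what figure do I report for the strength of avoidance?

Each larva contributes one value, so the comparison is between two means of 40. The difference is 30 percentage points, with a standard error of 10 × √(2/40), or about 2.2 points. Clutch goes in as a blocking factor.

Could the acid spread far enough to make position meaningless? Diffusion carries it only about 3 mm in 10 minutes. Pipetting, the slightly denser acid and the larva's swimming will take it further, perhaps a few centimetres, but the centre is 70 mm from each end and should remain much less acidic. A flattened gradient would also tend to erase a preference for the middle, whereas these larvae clearly show one. The score measures where larvae spend their time and doesn't require knowing the exact pH each one met.

I'll report that acid reduced time in the end zones by 30 percentage points (95% confidence interval roughly 26 to 34), from 40% to 10%, a 75% reduction relative to controls.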